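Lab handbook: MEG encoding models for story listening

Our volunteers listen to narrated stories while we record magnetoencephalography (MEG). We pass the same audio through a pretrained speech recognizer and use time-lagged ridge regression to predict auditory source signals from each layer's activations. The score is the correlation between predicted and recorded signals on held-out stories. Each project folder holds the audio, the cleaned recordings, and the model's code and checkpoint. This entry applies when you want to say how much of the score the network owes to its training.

1. Create the untrained network by calling the model's constructor with its default initialization. Load neither trained weights nor stored normalization statistics, keep fixed preprocessing identical, and repeat with several seeds. This choice matters most. Default weights are usually small and full rank, so they pass on most of the input's information. Permuting the checkpoint's weights can destroy that information, probably because the larger values saturate units, and the loss then looks like a benefit of training.

2. Predict the MEG signals directly from the network's input, using the same regression and lags. This shows what was available before any layer acted.

3. Fit a spectrogram baseline, selecting the representation on validation stories. Include a cochleagram and a log-mel spectrogram, since uncompressed amplitudes are too easy to beat.

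4. Confirm that early untrained layers score about as well as the regression in step 2. If they are far worse, inspect them for saturated or silent units before continuing. Falling below step 3 alone can be legitimate when the network receives waveforms or a poorer spectrogram.

5. Report the trained score minus the freshly initialized score, with the spectrogram baseline beside it. Expect a much smaller difference for spectrogram input, because waveform models probably also gain from learning a spectrogram-like representation.

6. If the project already has a permuted control, write trained − permuted = (trained − fresh) + (fresh − permuted). Only the first term is improvement over an untrained network. The second comes from the choice of control.

Direct evidence on the permutation penalty is narrow, and its size depends on the stimuli and possibly on activation functions and normalization. Measure it on your own recordings. If the controls agree, your conclusion holds with either. Permutation also remains a valid test of whether the trained weight distribution alone is sufficient.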